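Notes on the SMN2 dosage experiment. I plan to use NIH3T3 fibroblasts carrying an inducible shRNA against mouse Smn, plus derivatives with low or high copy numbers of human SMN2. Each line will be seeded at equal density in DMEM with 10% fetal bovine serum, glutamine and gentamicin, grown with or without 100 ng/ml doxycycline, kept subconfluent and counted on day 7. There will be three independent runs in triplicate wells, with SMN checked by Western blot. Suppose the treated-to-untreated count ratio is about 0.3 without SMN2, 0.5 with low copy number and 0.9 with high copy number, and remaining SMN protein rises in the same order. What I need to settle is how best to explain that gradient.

If I imagine concluding that SMN2 rescues growth in a dose-dependent way and later being wrong, what would my controls have missed? My first suspect is doxycycline, because every treated well receives both the drug and the knockdown. It can inhibit mitochondrial translation and slow growth, but that generally takes micrograms per millilitre, and I am using a tenth of a microgram. To explain the gradient, it would have to cost one line 70% of its yield and a close relative only 10%. The high-copy line gets the same dose and reaches 0.9, so any shared drug effect is roughly 10% at most.

A better hidden failure is unequal knockdown. If the derivatives had partly silenced the shRNA, they would retain mouse Smn, and an antibody recognising both species would show a rise that I would wrongly credit to SMN2. However, induction would have to weaken in step with copy number, and almost fail in the high-copy line. That is possible with individual clones, but it is much less likely than extra gene copies making extra protein. Mouse-specific RT-qPCR would check it cheaply. Even then, growth would still be following total SMN, and only the source of that protein would change.

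I therefore read the gradient as dose-dependent rescue of an SMN-dependent growth defect. SMN2 mostly skips exon 7 and makes an unstable product, so each copy supplies only a little full-length protein. A few copies partly replace the lost mouse Smn, while many bring the cells close to what they need, matching the blots. Ratios of 0.3, 0.5 and 0.9 correspond to about 1.7, 1.0 and 0.15 net doublings lost over the week. I would describe this as rescue of cell accumulation, since counts alone do not separate slower division from increased death.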